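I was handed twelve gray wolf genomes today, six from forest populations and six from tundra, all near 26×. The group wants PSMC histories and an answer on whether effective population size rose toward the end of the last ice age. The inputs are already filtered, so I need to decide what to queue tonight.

I could mistake one inflated interval for that rise. Splitting the first interval everywhere won't protect me, since it can flatten a false peak in one wolf and raise one in the next. I'll queue `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for each, with everything else fixed. I need the unsplit result even if the other two agree. Tomorrow I'll overlay them and keep, wolf by wolf, whichever has the weakest isolated spike relative to its higher neighbor, without penalizing broad rises. If a spike survives all three, I'll leave that period open.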